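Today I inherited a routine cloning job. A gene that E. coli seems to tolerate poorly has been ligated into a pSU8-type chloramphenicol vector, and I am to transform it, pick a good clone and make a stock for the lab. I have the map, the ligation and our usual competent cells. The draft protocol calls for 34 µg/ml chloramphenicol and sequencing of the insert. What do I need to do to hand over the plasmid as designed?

My instinct is to select firmly and look for deletions, but with this vector the selection itself can favour an altered plasmid. In cells struggling with an insert, ordinary doses of 25 to 40 µg/ml can enrich copies that have picked up host IS10 between the cat promoter and coding sequence. The element probably drives extra cat expression. The insert stays intact, so the draft protocol would pass such a clone.

The most useful change comes at the first plate. I will select at about 10 µg/ml and stay there in every broth. I will also plate untransformed cells, increasing the dose just enough to stop them if they grow. I will keep passages few and save the earliest DNA.

Our strain's listed genotype is no reassurance, because IS10 has been reported in DH5α, DH10B and JM109 as well as in Tn10 strains. A verified IS10-free host would be worth borrowing.

For screening, I will separate insert from backbone with enzymes that leave IS10 uncut, then size both. The warning sign is a correct insert beside a backbone 1.3 kb too long. Normal and enlarged backbones in one lane indicate a mixed population. PCR across the cat promoter, followed by sequencing, should then show IS10 roughly 50 bp ahead of the start codon, flanked by a 9 bp duplication. If it does, I will restart from an unaffected clone at the low dose. Any later point mutant gets screened afresh, because a single changed residue can matter.

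This behaviour is known for mutant ATPases and paired transfer origins, so I am extrapolating to my gene, and deletions are still possible. To settle the dose, I will split a good clone between 10 and 40 µg/ml, dilute 1:1000 every day for six days, and run daily minipreps beside the saved DNA and a stable control plasmid.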